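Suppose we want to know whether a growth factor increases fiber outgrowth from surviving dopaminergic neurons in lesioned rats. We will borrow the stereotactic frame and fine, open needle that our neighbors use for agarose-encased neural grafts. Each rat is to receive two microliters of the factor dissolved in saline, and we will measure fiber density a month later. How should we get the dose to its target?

You may remember that this equipment occasionally compresses soft agarose grafts on delivery into rat brain, according to limited qualitative histology. That is why those grafts travel behind a sealed sheath that is broken at depth. But look at what our needle holds: protein dissolved in saline. There is no gel column to buckle, no cell aggregate to squash, and no axon to crumple at any stage of delivery. So we use the ordinary open needle, lower it to the coordinates, and infuse the dose as usual.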